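Can a sample spoil its own test? DNA from sheep nasal swabs can inhibit PCR so strongly that a tenfold dilution reveals mycoplasma carriers missed with undiluted extract. Abundant background DNA is possibly responsible.

Acidic culture fluid can likewise dim fluorescent bacteria used to report membrane damage, making their readings wrong in either direction. The mechanism is unknown, but neutralizing the fluid beforehand restores the signal. Both tests receive more than their intended target.

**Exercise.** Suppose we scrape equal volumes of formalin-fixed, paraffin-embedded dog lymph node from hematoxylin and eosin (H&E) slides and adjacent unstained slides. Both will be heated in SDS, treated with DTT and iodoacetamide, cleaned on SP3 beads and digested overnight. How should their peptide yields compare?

**Solution.** One sample brings extra chemicals into the reactions, and such additions can suppress a result although the target is plentiful. The lysate corresponds to the swab extract or culture fluid, and the stain to their interfering contents, without implying shared chemistry.

Suspect a lower H&E yield, easily mistaken for lower protein content. Human brain loses up to four fifths this way, probably through eosin, but the size in dog tissue must be measured.

The remedy here is removal: clean up before reducing and alkylating. Bind proteins in 70% acetonitrile, wash twice with 70% ethanol and once with acetonitrile, then resuspend for DTT, iodoacetamide and trypsin. Try both orders on several dogs. With washing first, stained yield divided by unstained yield should approach one.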